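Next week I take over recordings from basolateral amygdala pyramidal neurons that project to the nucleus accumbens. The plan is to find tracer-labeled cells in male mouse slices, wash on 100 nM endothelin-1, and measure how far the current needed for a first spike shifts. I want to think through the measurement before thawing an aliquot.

I need spikes to measure a threshold, and pyramidal cells in this region lose their evoked spikes at a hundredth of that dose. At 200 pM they keep firing, with a higher threshold current.

Nor could I simply call silence maximal inhibition. Its cause is undetermined, and there are indications that nanomolar peptide also constricts vessels and makes recordings unreliable. I'd first need still tissue, steady series resistance, healthy resting potential and input resistance, and spikes restored by extra current or washout. I'll dilute to 200 pM for my first labeled cells.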